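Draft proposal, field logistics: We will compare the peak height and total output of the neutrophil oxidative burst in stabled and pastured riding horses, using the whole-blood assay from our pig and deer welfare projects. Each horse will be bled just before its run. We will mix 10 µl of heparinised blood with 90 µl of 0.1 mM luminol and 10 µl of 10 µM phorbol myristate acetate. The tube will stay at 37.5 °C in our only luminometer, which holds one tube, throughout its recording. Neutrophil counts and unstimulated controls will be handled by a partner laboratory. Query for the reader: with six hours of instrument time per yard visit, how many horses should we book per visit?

With one tube occupying the luminometer throughout, my booking number depends on how long a horse's curve lasts, and the proposal doesn't give that. I could assume a half-hour recording and book ten or so, but I would be assuming that timing carries over from pigs and deer. Both endpoints depend on it, since peak height needs the curve to turn over and total output needs most of the decline.

What else could make one group look weaker? Blood ageing in a queue could, but each horse is bled just before its run. Different neutrophil numbers or background activity could, but the partner laboratory covers those without using my instrument. Temperature is held steady, and the final PMA concentration of about 0.9 µM should be a strong stimulus, so I see no reason to alter the mixture.

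The explanation I can't dismiss is a slower response. If the recording stops while light is still rising, I will call the last reading a peak, and a delayed burst will look like a small one. PMA gives sustained activation, and its kinetics vary between species, so equine whole blood could plausibly keep emitting for well over an hour. If housing affects timing, truncation would bias the comparison itself, and extra horses would not repair it.

I therefore want room for about 100 minutes of recording, plus ten for bleeding, mixing and changing tubes. Allowing 30 minutes for warming up and packing leaves 330 minutes, which holds three such slots. A fourth horse would cut recordings to roughly 70 minutes, leaving little margin for the tail.

I would book three horses per visit, in 110-minute slots, and record each for 100 minutes. I am only moderately sure they need that long, but cutting off a slow burst risks both endpoints. Any trace still well above baseline at the end should have its total reported as incomplete.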